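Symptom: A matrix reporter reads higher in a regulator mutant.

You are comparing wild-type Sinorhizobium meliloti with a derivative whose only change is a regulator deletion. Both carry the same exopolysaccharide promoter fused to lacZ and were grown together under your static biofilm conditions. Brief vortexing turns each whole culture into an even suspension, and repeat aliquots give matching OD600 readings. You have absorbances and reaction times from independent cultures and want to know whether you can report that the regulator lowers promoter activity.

Diagnosis: A comparison like this can mislead when a matrix biosynthesis gene has been deleted from both strains to stop clumping. That deletion can alter the regulator's effect on the promoter, so the result must then be checked in cells with a working pathway. Here the strains are wild type and a single regulator mutant, and both disperse readily. You already have the relevant pair, and it is sufficient. Proceed with the standard analysis.

1. Confirm that the readings were blanked and fell within the linear range of the assay. Use the OD600 of the same suspension that supplied each reaction.

2. Convert each reading to Miller units: 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). Your matching aliquots support using optical density for normalization.

3. Average technical repeats to obtain one value for each independent culture. Plot these values so that readers can see their spread.

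4. Divide mutant activity by wild-type activity to get the fold change, and subtract wild type from mutant to get the absolute difference. Give both, since a striking ratio near the assay's background may represent very little activity.

5. Compare log activities with a two-sample t test, or a paired test if each experimental day supplied one matched pair. Back-transform the confidence interval to obtain an interval for the fold change.

6. If the increase is clear and large enough to matter, report that the regulator reduces this promoter's activity under the static conditions tested. A reporter alone does not establish direct binding, and shaken cultures may behave differently.

If the difference proves negligible but the mutant has an altered biofilm, examine other matrix components with their own reporters and deletions. Otherwise, the analysis is complete, and you do not need to construct any additional strains to support this conclusion.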